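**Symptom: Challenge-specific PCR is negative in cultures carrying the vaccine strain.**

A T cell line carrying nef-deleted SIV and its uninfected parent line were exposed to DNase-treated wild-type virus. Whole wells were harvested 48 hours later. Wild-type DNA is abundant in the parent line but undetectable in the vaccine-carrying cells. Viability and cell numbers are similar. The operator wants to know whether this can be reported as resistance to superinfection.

**Likely explanation:** The vaccine-carrying cells resisted infection, as the PCR suggests.

**Reasoning:** A negative result needs more investigation when it comes from a vaccinated animal months after challenge. The immune system may by then have suppressed or removed an infection, so lymph node responses to challenge-specific Nef peptides and tissue staining for wild-type Nef are used to seek its traces. Here, an entire culture was collected after two days. There was no immune response to remove infected cells and no unsampled organ to shelter them. Viral DNA is an appropriate readout, and Nef assays are unnecessary.

**Action:** Amplify a cellular reference gene to confirm comparable input. Add a small amount of wild-type template to an aliquot of the negative extract to check that inhibitors or excess vaccine DNA do not mask it. Verify that blanks are clean and replicate wells agree. If these checks pass, report resistance to superinfection under the tested conditions, stating the detection limit in copies per number of cells assayed. Restrict the conclusion to these cultures.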